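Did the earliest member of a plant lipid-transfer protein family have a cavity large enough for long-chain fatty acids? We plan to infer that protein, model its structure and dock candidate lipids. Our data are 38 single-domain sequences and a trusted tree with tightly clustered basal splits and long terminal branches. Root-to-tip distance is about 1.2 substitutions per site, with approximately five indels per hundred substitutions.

Most people would begin by handing the trusted tree to PAGAN or Clustal Omega. For such a family, that can improve younger ancestors while degrading the root, on which all our docking depends. Homologous residues scattered into separate columns probably become spurious ancestral residues, which could reshape the modeled cavity. Merging too many residues appears less harmful.

We will therefore align with MAFFT L-INS-i (`--localpair --maxiterate 1000`), which generally recovers roots better. A second alignment will come from PRANK with our tree supplied, since that program benefits at every depth. Both alignments will remain untrimmed for marginal reconstruction and likelihood-based indel inference on the trusted tree.

Before modeling, we will flag disputed positions and question any ancestor much longer than its counterpart or the modern proteins. We will dock into both models and report the question as unresolved if they disagree about fit.

Support for this aligner ranking comes only from simulations. We can test it by simulating sequences on our tree and comparing each pipeline's root with the known one.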